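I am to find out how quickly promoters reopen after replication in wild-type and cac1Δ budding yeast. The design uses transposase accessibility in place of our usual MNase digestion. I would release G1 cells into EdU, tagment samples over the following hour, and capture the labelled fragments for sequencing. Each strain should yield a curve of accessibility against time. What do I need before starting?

The transposase only meets the cells after they have replicated in EdU, so changing the readout won't protect me from the label. A dose that suits wild type may trigger the checkpoint in cac1Δ and badly derail S phase. I could then blame slow reopening on missing CAF-1 when I had caused it myself.

The evidence for this is qualitative, so I have no safe dose to look up. I'll split each arrested strain, release half into my planned EdU concentration and half without, and follow DNA content by flow cytometry. If we have the antibody, I'll also blot for Rad53 phosphorylation.

Unlabelled cac1Δ should roughly keep pace with wild type. If it lags equally in both flasks, I need to examine the strain or my synchronization. If all four cultures run normally, I can keep EdU.

Should EdU upset either strain, I'll cut the exposure and repeat the pilot. Failing that, I'll put both strains on heavy isotopes and redesign the assay around separating replicated DNA by density.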